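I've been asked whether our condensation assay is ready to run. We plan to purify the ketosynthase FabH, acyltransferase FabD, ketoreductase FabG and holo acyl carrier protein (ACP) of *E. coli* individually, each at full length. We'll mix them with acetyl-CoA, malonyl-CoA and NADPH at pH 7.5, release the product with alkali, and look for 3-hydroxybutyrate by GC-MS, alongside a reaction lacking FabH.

I'm relying on separately purified parts to find each other. That can understate activity when the parts normally belong to one chain that holds them together. An ACP cut from an iterative type I polyketide synthase can load normally yet give no product with its own active ketosynthase, probably for want of its tether. There I would include a naturally free-standing carrier from the start.

But has anything here lost a tether? These proteins come from a type II fatty acid synthase. Each is made as its own chain, and they meet by diffusion in the cell, just as they will in my tube. This ACP is already the free-standing kind, working with its natural partners.

The plan is ready. I'll run it as written, identify 3-hydroxybutyrate against a standard, and compare it with the reaction lacking FabH.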